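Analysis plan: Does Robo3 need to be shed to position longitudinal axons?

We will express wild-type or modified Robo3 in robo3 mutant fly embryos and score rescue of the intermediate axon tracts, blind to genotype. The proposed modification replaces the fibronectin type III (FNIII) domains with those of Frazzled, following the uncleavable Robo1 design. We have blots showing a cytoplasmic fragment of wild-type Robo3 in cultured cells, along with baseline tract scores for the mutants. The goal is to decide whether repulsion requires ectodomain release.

Ordinarily, failed rescue by the chimera would be read as a requirement for shedding, but this construct cannot support that inference. In cultured cells it is cleaved like wild type and lacks detectable binding to RPTP69d, which promotes Robo3 surface presentation. Its behavior in flies is unestablished, and poor rescue could simply reflect too little surface receptor.

We will therefore qualify constructs before scoring embryos.

1. We will map the cut using Robo3 tagged at both ends, comparing deglycosylated fragments with truncation standards.
2. We will make small changes there, preserving native FNIII domains where possible.
3. At matched expression, we will require less ectodomain in the medium and a clearly lower cleaved fraction, calculated from the cytoplasmic tag as fragment/(fragment + full-length).
4. We will require co-immunoprecipitation with Slit and RPTP69d, plus a wild-type rise in the surface-to-total ratio when RPTP69d is coexpressed.
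5. We will make flies from passing candidates and recheck cleavage in neural tissue.

Only those lines will enter the rescue analysis. If none qualifies, we will report the requirement for shedding as unresolved.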